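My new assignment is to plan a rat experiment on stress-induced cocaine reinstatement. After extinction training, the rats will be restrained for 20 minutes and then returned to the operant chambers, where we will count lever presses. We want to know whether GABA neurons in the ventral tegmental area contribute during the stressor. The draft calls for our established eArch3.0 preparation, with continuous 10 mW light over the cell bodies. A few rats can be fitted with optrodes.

The draft assumes that an opsin that works at light onset is still working 20 minutes later. In restrained mice, with these cell bodies and this power, eArch3.0's effect on accumbens oscillations tails off over a minute, while eNpHR3.0's lasts half an hour. Rats may behave similarly, in which case unchanged lever pressing could hide a real contribution. But this is another species, and labs disagree in their results, so I need spikes before I replace our opsin.

First, I'll find responsive units in the optrode rats, using one-second pulses with ten-second gaps. I'll keep a unit if its firing decrease beats 95% of the differences from 30,000 shuffles of lit and unlit bins. That only tells me which cells to follow.

Second comes the test that matters. I'll record a light-off baseline under restraint, the full 20 minutes at 10 mW, and a stretch after the light ends, still under restraint. A home-cage baseline would mix the effect of stress with the effect of light.

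Third, I'll calculate 100 × firing rate / baseline rate for each two-minute bin. I'll test the ten illuminated bins against 100% with one-sample t tests at a Bonferroni threshold of 0.005. I'll also compare the opening seconds with the final minutes and look for an overshoot afterward.

I won't substitute accumbens power near 4 Hz for this. Even in mice, inhibition lowers it during restraint but not in familiar surroundings, and it could conceivably come back with the neurons still suppressed.

Fourth, I'll give fluorophore-only rats the same light and keep early and late effects separate in all the recordings.

If suppression slips or firing rebounds, I'll try shorter illumination or put eNpHR3.0 through the same test. If it holds for 20 minutes without rebound, we keep eArch3.0 for the reinstatement cohort.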